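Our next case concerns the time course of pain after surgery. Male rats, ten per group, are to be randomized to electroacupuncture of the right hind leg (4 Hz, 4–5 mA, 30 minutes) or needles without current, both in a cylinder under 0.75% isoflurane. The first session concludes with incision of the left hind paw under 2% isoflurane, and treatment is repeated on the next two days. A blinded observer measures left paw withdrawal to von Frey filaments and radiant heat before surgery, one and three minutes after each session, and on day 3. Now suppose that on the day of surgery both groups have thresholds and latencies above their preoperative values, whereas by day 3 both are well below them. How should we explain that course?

At first sight, we might say that needling protects against pain on the day of surgery and that hypersensitivity develops only later, as the protection fades and inflammation builds. Yet a paw incision normally produces hypersensitivity within the first hours, and our rats are less responsive than they were before being injured, even without current.

We therefore need to consider their state at testing. They have had 30 minutes of 0.75% isoflurane, followed by 2% for surgery, and we test them one and three minutes later. Recovery of alertness and coordinated movement takes several minutes or more, and isoflurane suppresses the spinal motor response on which both tests depend. It would raise thresholds and lengthen latencies in both groups, just as we see. Restraint or needling might add some analgesia, but we cannot separate that from sedation. Sharing the anaesthetic helps a comparison between groups, but it does not protect a comparison with awake preoperative values. On day 3, about a day after the last session, this suppression is absent.

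To recover the early course, we would test after full recovery, perhaps at one and two hours, and include unincised rats given the same anaesthetic to establish when reflexes return to baseline.

The best explanation is that residual anaesthesia masks withdrawal on the day of surgery, while day 3 reveals incisional hypersensitivity. We cannot read this course as early pain relief followed by delayed pain.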